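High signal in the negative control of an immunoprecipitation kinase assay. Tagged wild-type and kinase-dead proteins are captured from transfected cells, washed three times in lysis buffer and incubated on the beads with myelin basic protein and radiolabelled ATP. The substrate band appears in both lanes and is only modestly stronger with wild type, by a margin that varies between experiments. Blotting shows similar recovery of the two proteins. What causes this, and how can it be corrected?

The usual cause is other cellular kinases sticking to the beads or bait. Myelin basic protein is phosphorylated by many kinases, and three lysis-buffer washes leave variable amounts of them behind. An empty-vector immunoprecipitation run alongside helps separate the possibilities:

1. If the empty-vector lane is also labelled, kinases are binding the beads or antibody. Preclear the lysate, then wash twice in lysis buffer, twice with 0.5 M NaCl added and twice in kinase buffer, changing tubes for the last wash. Eluting with tag peptide, where possible, leaves more background behind.
2. If that lane is clean and salt lowers the mutant signal, a partner kinase is binding the bait. Keep the stringent washes, provided wild type stays active. If the bait dimerises with its endogenous counterpart, use knockout cells.
3. If the signal needs bait and survives washing, the mutant may retain activity. Compare it with a catalytic aspartate mutant.

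Keep the reaction linear, starting with 10 to 15 minutes at 30 °C and 50 to 100 µM ATP, because a plateau compresses the difference. Stimulate the cells if the kinase needs activation, and include phosphatase inhibitors during lysis.

Should background persist, switch to a selective substrate or tandem-purified protein. Autophosphorylation of the tagged kinase may give a cleaner readout and could already be visible on the existing autoradiographs.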